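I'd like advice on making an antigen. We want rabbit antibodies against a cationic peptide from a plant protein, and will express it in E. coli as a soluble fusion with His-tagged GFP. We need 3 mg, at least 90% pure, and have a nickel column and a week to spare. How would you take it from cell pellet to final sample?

You will be retrieving a protein by one small feature, with a highly charged segment on the same chain. Anything lying over that feature makes the protein effectively invisible to its binder. On HIV's envelope protein, a nearby sugar can block an antibody so well that an abundant protein looks scarce.

Your equivalent would be a tag obscured by clumping or by host proteins. This is only a possible explanation, but cationic fusions do often escape nickel despite being soluble. Direct loading could leave you short of antigen and immunising largely against bacterial contaminants.

I would lyse in 40 mM Tris, pH 8.0, with 500 mM NaCl and EDTA-free protease inhibitors. Before any spin, add sarkosyl to 0.2% and mix gently for 15–18 hours at room temperature. Then clarify, filter, load and wash. Elute with a gradient to 500 mM imidazole, keeping 0.2% sarkosyl in that buffer. Dialyse into detergent-free buffer, and check on a gel that the fusion is full length and meets your purity target.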